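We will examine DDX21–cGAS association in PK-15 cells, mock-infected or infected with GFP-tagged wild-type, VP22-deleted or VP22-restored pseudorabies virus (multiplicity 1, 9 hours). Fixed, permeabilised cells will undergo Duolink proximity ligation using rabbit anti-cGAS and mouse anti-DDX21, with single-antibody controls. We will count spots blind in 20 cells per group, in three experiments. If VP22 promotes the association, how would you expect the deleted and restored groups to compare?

Proximity ligation produces a spot when the two antibody-bound targets lie within roughly 40 nm of each other. Spots per cell therefore give a relative measure of DDX21–cGAS proximity, although they do not establish direct binding. The single-antibody controls indicate background, and the restored virus tests whether a change in the deletion mutant is due to losing VP22 or to an unintended alteration elsewhere in its genome.

The detail most worth weighing is the multiplicity of 1. On a Poisson estimate, only about 63% of cells are infected initially, so some counted cells could be uninfected bystanders. This could create a false difference if the infected fraction varied greatly between viruses. However, all three are applied at the same multiplicity, nine hours allows little secondary spread, and GFP identifies the infected cells. Any bystanders included would dilute the groups similarly, narrowing a real difference without reversing it. The expected ordering is therefore unaffected.

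Blind counting of 20 cells per group in three experiments is reasonable for detecting a substantial effect. Individual cells will vary and the distributions may overlap, so the comparison should rest on the three experiment means.

If VP22 promotes the association, cells infected with the deleted virus should show clearly fewer spots than those infected with the restored virus, and the restored group should resemble wild type. The deleted group may fall to the mock level or remain somewhat above it, since the proteins may associate at baseline and other features of infection may contribute. Single-antibody controls should show almost no spots. The expected pattern is wild type and restored both high, with deleted lower, and that rescue would support attributing the increased association to VP22.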